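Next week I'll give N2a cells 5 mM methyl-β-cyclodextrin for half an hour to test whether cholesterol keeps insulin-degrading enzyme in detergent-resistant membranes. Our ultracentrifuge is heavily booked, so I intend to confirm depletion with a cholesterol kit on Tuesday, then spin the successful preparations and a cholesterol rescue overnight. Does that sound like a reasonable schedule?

Spin them all, whatever the kit says. This treatment can displace your enzyme while bulk cholesterol appears untouched and the phosphatidylcholine and sphingolipid shares decline. Added cholesterol still reverses it, so rescue cannot name the cause. Whether those lipids or undetected cholesterol loss are responsible remains unsettled.

Results aren't uniform across labs, so check yours: run gradients and measure all three lipids per milligram of protein after vehicle, treatment, add-back and equally long cholesterol-free recovery. Credit cholesterol if it alone falls and only add-back restores it and flotation. Otherwise, call any shift cyclodextrin-sensitive.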